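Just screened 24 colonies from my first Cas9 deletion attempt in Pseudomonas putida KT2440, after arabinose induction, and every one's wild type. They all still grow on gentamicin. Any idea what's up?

My best bet is that Cas9 isn't cutting. P. putida repairs breaks poorly, so good cutting should kill most unedited cells. Growth on gentamicin only shows that they kept the marker, which is expected if it's on your editing plasmid.

The quickest test is to spot dilutions of your strain and a nontargeting control on selective plates with and without arabinose. Add a proven guide if you can borrow one, and look for at least a hundredfold killing. If arabinose drives only the recombinase in your system, compare transformant counts with targeting and nontargeting guides instead.

- If neither targeting guide kills, suspect weak expression. KT2440 can need a lot of arabinose, so try 1% for three to four hours in log phase and keep it in the plates. Sequence the whole plasmid too, checking araC and cas9.
- If only the proven guide kills, yours is weak or misdesigned. Check that the genomic target has an NGG PAM and that the PAM wasn't cloned into the spacer, then try two new guides.
- If killing is strong, you probably screened escapers because repair was inefficient. Use homology arms of 500 to 1,000 bp, make sure the deletion removes the target site, and induce any recombinase before cutting starts. Linear donors generally need one.

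For the next attempt, start from fresh transformants, since broken Cas9 constructs accumulate with passaging. Pick small, late colonies as well as large ones, because the first to appear are often escapers. Screen with primers outside both homology arms, alongside a wild-type control, as an internal primer pair will make mixed colonies look wild type. It's also worth checking published transposon data in case the gene is essential on your medium.

If another round fails, move the same arms into pEMG for I-SceI resolution or pK18mobsacB for sucrose counterselection. Both are well established in KT2440 and take about two weeks.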